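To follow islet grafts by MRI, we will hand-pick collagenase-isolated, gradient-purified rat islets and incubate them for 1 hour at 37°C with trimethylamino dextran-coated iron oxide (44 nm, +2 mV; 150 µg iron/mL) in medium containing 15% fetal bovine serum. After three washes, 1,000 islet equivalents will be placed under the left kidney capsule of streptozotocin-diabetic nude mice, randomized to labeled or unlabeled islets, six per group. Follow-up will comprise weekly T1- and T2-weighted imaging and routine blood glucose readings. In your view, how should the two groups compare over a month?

I picture an islet that has just been through digestion, a gradient and picking, stresses that both groups share. It then spends an hour in warm, serum-rich medium with the particles. Could their charge injure it? Strongly cationic materials can disrupt membranes, but +2 mV is nearly neutral, and serum proteins will mask it further. Its outer cells mostly take up the particles into endosomes, and the washes remove the excess. The iron stays within a dextran-coated core and dissolves slowly, so substantial oxidative damage or impaired secretion seems unlikely.

Under the capsule, the islet faces days of hypoxia before vessels arrive, labeled or not. The nude host won't mount T-cell rejection, and 1,000 rat islet equivalents is a generous dose for a mouse, so the label would have to disable a large share to alter glucose control.

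I expect both groups to reach normal glucose within days to about a week and stay there for the month. Labeled grafts should appear as persistent dark patches on the left kidney, clearest on T2-weighted images, while unlabeled grafts give little contrast. The patches locate the iron, and the glucose readings show that the grafts work.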